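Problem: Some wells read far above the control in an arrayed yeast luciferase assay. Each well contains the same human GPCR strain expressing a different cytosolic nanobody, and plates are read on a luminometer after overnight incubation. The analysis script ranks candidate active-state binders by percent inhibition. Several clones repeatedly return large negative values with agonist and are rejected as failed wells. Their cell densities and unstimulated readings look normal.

Action: Restore those clones to the candidate list. Percent inhibition assumes that a pocket binder only competes with G protein. During prolonged coexpression, it may also help a poorly trafficked receptor reach the surface. Below saturation, the change in light is roughly the fold change in surface receptor multiplied by the fraction of signaling each receptor retains. The product can be twofold to more than tenfold, although other pairs give net inhibition.

Titrate agonist with any known binders and an irrelevant nanobody in the same vector. Subtract background, then divide each binder's reading by the control's, separately at zero and maximal agonist. Rank in the direction the known binders take, or keep two lists if you have none.

Accept bright clones that, after retransformation, give about twice the control maximum or more with a normal baseline. Adjust that threshold for plate noise. Confirm them with an unrelated receptor and an agonist-affinity shift. The trafficking explanation rests on limited, correlative evidence, so check whether surface receptor rises along with luminescence.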